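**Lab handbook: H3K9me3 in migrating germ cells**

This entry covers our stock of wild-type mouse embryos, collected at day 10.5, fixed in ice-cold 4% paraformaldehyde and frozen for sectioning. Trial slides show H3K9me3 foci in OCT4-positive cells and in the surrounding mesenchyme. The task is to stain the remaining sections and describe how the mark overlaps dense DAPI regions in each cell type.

Staining reflects both the mark present and how well the preparation preserves its detection. Around day 11.5, routine fixation can leave germ cells falsely blank beside normal somatic cells, which calls for post-fixing slides for 30 minutes at 37 °C and checking nuclear spreads. These embryos are from day 10.5, when H3K9me3 stains without that treatment, as the trial slides confirm. Follow the ordinary procedure.

1. Thaw the sections and wash in PBS to clear the embedding medium. Skip heat retrieval, since cryosections stain without it.
2. Block for 30 minutes at room temperature with 2% BSA and 5% donkey serum in PBS to limit nonspecific binding.
3. Apply H3K9me3 and OCT4 antibodies overnight at 4 °C, so that the mark and cell identity can be read together.
4. Wash, then add fluorescent secondaries and DAPI to reveal the antibodies and dense chromatin.
5. Hold imaging settings constant so that nuclei are comparable, and describe the overlap as you see it.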